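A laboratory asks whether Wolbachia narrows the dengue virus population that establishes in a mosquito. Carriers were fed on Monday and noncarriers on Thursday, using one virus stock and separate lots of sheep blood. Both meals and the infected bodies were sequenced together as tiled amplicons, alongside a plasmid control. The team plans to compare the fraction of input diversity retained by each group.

**1. Dividing body diversity by meal diversity is customary, but it can create a false group difference. How?**

Either meal may contain extra low-frequency G>U calls, probably because guanine oxidized in blood pairs with adenine during copying. That can raise one denominator severalfold and mimic a tighter bottleneck. These errors survive strand and quality filters, and the plasmid never touched blood.

**2. How would the team recognize this?**

They should call each sample separately at equal depth, keeping rare variants. For all twelve changes in genome orientation, they should count calls and divide alternate bases by total depth at sites with the starting base. Rare G>U calls scattered along the genome and enriched only in meals suggest damage. Enrichment everywhere suggests a shared cause, such as library preparation.

**3. What should follow?**

An affected meal is best replaced with an unaffected one or with sequenced stock. Failing that, they should exclude G>U within the affected frequency range from meals and bodies alike, marking those calls uncertain. They should then recompute per-site diversity, 1 − Σp² for allele frequencies p, with and without G>U. These precautions rest on little evidence, and similar spectra need no correction.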